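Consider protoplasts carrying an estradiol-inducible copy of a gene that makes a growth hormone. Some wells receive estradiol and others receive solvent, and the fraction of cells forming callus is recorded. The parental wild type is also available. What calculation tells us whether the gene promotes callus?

Let W(d) be wild-type efficiency at dose d. The transgene supplies leaky expression L plus induced expression I(d), multiplying efficiency by a factor f:

T(d) = W(d) × f(L + I(d)).

If estradiol itself is inert, induced over vehicle equals f(L + I(d))/f(L), which divides away any benefit of the leak. However, T(d)/W(d) recovers the whole effect, including f(L) at zero dose. Therefore, compare against identically treated wild type at every dose, zero included.

Because f can also depend on timing, induce separate cultures at plating and just before division begins, which may work better.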